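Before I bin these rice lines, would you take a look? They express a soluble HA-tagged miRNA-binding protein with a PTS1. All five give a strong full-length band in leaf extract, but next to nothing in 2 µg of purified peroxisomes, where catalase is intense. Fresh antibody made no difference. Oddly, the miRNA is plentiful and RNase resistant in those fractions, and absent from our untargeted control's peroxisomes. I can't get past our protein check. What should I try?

Keep the lines. Protected miRNA that appears only with targeting suggests that your protein is getting in. An HA-tagged protein can deliver RNA efficiently yet be barely detectable in peroxisomes, since its level there also depends on survival and retention. The tag may promote degradation or export, but that is unproven, and rice may differ from Arabidopsis.

Make targeting-dependent cargo your pass criterion. Confirm it across biological replicates, checking that the control has the miRNA in total extract and comparable catalase recovery.

Catalase is so abundant that it is a poor guide to sensitivity. Keep 2 µg for it, but TCA precipitate 20 to 30 µg of peroxisomes for HA, blot beside a dilution series of leaf extract, and report both loadings. The band may stay faint even with an antibody against the protein itself.

Limited import or cleavage during isolation could also contribute. Add protease inhibitors throughout and heat an aliquot immediately in SDS buffer. Mass spectrometry may find the protein and can check for other RNA carriers. Soluble proteins also leak from damaged peroxisomes while catalase stays behind, so shorten the prep and resuspend gently.

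To check these, blot equal proportions of homogenate, supernatant, crude pellet and gradient fractions for HA and a soluble matrix enzyme such as hydroxypyruvate reductase. HA alone in the supernatant suggests limited import or retention, both there suggests leakage, and falling total HA suggests proteolysis.

Meanwhile, repeat the RNase test with and without Triton, adding a proteinase K pretreatment to a further pair because bound protein can shield RNA. If the miRNA becomes sensitive only with detergent, it is membrane enclosed, and I would proceed with the two lines that deliver most.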